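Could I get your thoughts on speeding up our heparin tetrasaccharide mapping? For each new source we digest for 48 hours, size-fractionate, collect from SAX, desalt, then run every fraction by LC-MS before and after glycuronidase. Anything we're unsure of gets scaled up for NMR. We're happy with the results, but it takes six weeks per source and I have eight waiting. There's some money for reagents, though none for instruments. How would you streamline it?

I'd stop isolating peaks you've already identified. Turn your existing assignments into a library, profile each new digest directly, and collect only what doesn't match. Most sources should differ mainly in the proportions of the same tetrasaccharides.

First, make a reference mixture from leftover characterized fractions and record SAX retention, LC-MS retention, mass and fragments for each component. Freeze it in single-use aliquots and run it with every batch to track drift.

Then digest all eight sources in parallel, about 1 mg each in duplicate, alongside one you've already mapped. Keep the 48 hours, since it costs little once batched and preserves comparability. Run the whole digests by analytical SAX at 232 nm for abundances and by HILIC or ion-pair LC-MS for identity. Accept a known structure when retention in both separations and mass agree, and co-inject the reference for close calls, because isomers are the main risk. If the old source reproduces its earlier results, you have good evidence that the shortcut works.

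Reserve enzyme tests for new or ambiguous peaks, or treat one aliquot of each whole digest and see which peaks move. That replaces dozens of reactions, and the known susceptible peaks serve as internal controls. I'd make Δ4,5 2-O-sulfatase the main test, because 3-O-sulfated tetrasaccharides often resist glycuronidase even without a terminal 2-O-sulfate. Look for a peak shrinking while one 80 Da lighter grows at a different retention time, often on top of an existing peak. Recheck any library assignment that rests on glycuronidase resistance alone. Wait until all eight are screened before scaling up, then purify each unknown once, from its richest source, for NMR.

If disaccharides swamp the minor peaks, keep a quick size separation in volatile ammonium acetate and inject the tetrasaccharide pool. If important isomers separate only on SAX, keep collecting just those windows. AMAC labeling is worth considering if sensitivity is the limit, though it means rebuilding your retention library.

Spend the money on enough of each enzyme, including the sulfatase, from a single lot, plus any commercial standards that fill gaps. I'd budget two weeks for setup and two or three for screening all eight, with extra time only for new structures.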